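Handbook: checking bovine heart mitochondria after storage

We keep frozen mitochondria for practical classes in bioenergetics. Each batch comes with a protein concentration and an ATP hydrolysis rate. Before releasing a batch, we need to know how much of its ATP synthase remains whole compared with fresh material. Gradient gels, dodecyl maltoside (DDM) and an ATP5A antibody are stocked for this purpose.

The sign of damage here, free F1, can also be generated by the Coomassie G-250 in blue-native gels. Assess batches by high-resolution clear-native PAGE, since changing detergent alone leaves that possibility open.

1. Extract fresh and stored material on ice at the same DDM ratio, initially 1–2.5 g per gram of protein, so that solubilisation is comparable.
2. Add glycerol and Ponceau S for loading. Omit Coomassie throughout, or a sound batch could fail.
3. Prepare pH 7.0 cathode buffer containing 50 mM Tricine, 15 mm bis-tris, 0.05% deoxycholate and 0.02% DDM, because the micelles must take over the dye's charging role.
4. Separate 5–10 µg on a 3–12% gel at 4°C, keeping the front so that unbound subunits are counted.
5. Immunoblot and express the roughly 610 kDa band as a share of all ATP5A. This estimate is approximate, but hydrolysis rates cannot replace it because detached F1 remains active.
6. Inspect the fresh lane, which should be nearly free of F1. The dye effect is poorly quantified, so test it by running one extract in both systems.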